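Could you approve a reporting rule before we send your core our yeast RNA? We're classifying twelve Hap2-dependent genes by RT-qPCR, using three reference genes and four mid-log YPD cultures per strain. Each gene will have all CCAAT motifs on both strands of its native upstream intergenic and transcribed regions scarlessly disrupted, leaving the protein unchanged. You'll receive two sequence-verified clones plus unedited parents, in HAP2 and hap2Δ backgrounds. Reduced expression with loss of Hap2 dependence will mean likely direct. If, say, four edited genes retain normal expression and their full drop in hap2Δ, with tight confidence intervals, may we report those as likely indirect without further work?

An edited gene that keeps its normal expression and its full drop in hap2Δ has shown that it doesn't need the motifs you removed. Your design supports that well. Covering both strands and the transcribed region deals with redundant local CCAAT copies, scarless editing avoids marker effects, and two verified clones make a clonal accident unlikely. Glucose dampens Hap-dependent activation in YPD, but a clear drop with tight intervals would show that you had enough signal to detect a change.

Could Hap2 still be acting at those genes through a site you haven't touched? Its complex is recruited chiefly by CCAAT, and budding yeast activators generally work over short distances, so your edits cover the places where a functional site is expected. You also aren't relying on a failure to detect binding. You will have removed the motifs whether or not they were occupied, and found the whole response still present. An indirect route explains that readily, since losing Hap2 disturbs respiratory metabolism and can alter other genes in turn.

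An imperfect motif or recruitment by another protein remains possible for an individual gene, but it would have to carry essentially the entire effect. That would matter if you claimed proof, and the word "likely" leaves room for it. A binding assay would still give a qualified answer, because occupancy doesn't establish regulation and a missing signal doesn't exclude binding.

So yes, I approve the rule. Send the RNA, and report genes that behave this way as likely indirect targets in mid-log YPD without further work.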